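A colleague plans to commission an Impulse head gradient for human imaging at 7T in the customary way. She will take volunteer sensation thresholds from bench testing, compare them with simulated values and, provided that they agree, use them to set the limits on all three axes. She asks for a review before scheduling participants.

The left-right limit needs a different source. On this coil, y and z roughly carry over to the scanner, but x stimulates the face far sooner than bench and simulation predict, about 40% below bench with 300 µs ramps. She should measure x in the installed system, raising the amplitude to first sensation in volunteers who span the intended ages. Heads should be at the deepest planned position, confirmed on localizers. If the resulting limit hampers imaging, she should move heads 2 cm footward, gaining about 40 mT/m for some lower-brain resolution.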